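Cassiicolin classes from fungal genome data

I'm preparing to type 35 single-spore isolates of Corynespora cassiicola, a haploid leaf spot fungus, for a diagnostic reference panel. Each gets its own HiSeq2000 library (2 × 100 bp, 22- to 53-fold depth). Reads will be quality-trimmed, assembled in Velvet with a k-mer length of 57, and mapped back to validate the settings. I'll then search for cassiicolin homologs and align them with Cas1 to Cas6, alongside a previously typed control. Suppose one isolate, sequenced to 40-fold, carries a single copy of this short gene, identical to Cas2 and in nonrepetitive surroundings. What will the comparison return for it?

If this isolate were typed wrongly while the control and read mapping looked fine, the likeliest hidden step would be loss of the gene during assembly. Good overall mapping says little about one short locus, and the control only shows that its own copy assembled. At 40-fold depth with 100 bp reads, however, coverage by 57-mers is about 40 × 44/100, or 18-fold. Even trimming to an average of 85 bases at that depth leaves about 14-fold. A gap would require local coverage to fall to a small fraction of this, which is unlikely for an ordinary gene in nonrepetitive sequence.

A wrong class could instead arise if the assembler merged similar sequences into a misleading consensus. That requires a second allele, a paralog or a mixed culture. A haploid, single-spore isolate with one copy offers none of these, and scattered sequencing errors will be outvoted at this depth.

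Finally, the search could miss or truncate a short gene, particularly if it relied on automated gene prediction. A direct nucleotide search of the contigs avoids that dependence, and an exact match to one of the references is the easiest possible target.

The comparison should therefore return a single, full-length cassiicolin homolog, 100% identical to Cas2 across the gene and distinguishable from the other five references. The isolate will be correctly typed as Cas2.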